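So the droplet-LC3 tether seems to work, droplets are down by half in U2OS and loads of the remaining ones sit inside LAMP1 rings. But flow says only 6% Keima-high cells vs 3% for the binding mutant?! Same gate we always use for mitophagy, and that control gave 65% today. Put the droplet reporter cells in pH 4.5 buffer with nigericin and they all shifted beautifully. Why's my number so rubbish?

Your mitophagy gate is probably missing delivered droplets. Forcing lipid into lysosomes can weaken acidification, so Keima shifts less, and undelivered reporter dilutes the whole-cell ratio. Nigericin imposes pH 4.5, so it only shows that the probe can respond.

Overlay per-cell 561/405 histograms for tether and mutant at matched expression, and report the fold change in median ratio. For a percentage, gate at the 99th percentile of bafilomycin-treated droplet reporter cells (100 nM, about four hours).

Then count LAMP1-enclosed droplets in live z-stacks as your delivery measure, and check what fraction read acidic in each condition:

- Weakly shifted Keima in closed rings supports poor acidification, which also dims acidotropic dyes. Open rings suggest docking or incomplete engulfment, so try 24 and 48 hours.
- Acidic puncta against bright diffuse Keima suggest reporter released from shrinking droplets. Use lower expressers or score puncta.
- Enclosed droplets lacking Keima suggest the reporter is stripped before delivery, as can happen with perilipins. Try another anchor.

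Droplet rescue by about 10 µM Lalistat 2 during tether expression would support lysosomal breakdown, though LIPA knockdown is more specific. Loaded lysosomes may also expel their cargo, lowering your number further, so check surface LAMP1 on unpermeabilized cells and triglyceride in serum-free medium after six hours.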